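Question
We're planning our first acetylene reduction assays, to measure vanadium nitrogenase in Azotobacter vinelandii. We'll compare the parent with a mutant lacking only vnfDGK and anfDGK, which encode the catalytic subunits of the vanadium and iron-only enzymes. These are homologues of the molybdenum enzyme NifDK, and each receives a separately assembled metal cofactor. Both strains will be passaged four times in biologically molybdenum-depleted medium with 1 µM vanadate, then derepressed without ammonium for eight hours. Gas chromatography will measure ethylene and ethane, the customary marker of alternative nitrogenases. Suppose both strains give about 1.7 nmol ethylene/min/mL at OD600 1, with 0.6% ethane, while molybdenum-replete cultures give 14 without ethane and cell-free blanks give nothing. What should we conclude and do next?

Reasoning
It's tempting to read ethane under vanadium as the vanadium enzyme, but the mutant can't make that enzyme and gives the same numbers. So what else could produce them? The blanks rule out contaminated gas or chemistry in the medium, and the iron-only enzyme is deleted too. Assuming the strain is what we think it is, that leaves NifDK.

Could ordinary NifDK be running on leftover molybdenum? Azotobacter scavenges it very well, and 1.7 is only about 12% of the replete rate, so that could explain the ethylene. It doesn't explain the ethane, though. Nor is this a detection limit problem, because the same 0.6% would give about eight times more ethane in the replete cultures, where we see none.

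That makes me look at what the deletion leaves behind. We've removed catalytic subunits, but the machinery that builds the vanadium cofactor is intact. Taking away molybdenum both induces that machinery and leaves any NifDK short of its own cofactor. The proteins are homologous, so NifDK could take up the vanadium cofactor instead. Limited experimental evidence suggests that mismatched protein and cofactor combinations can reduce acetylene slowly and release ethane. A hybrid would therefore explain both observations, perhaps alongside some normally loaded enzyme. Altered electron supply in starved cells seems a weaker explanation, since normal NifDK makes very little ethane under ordinary assay conditions.

Does the match mean the parent has no working vanadium enzyme? Not necessarily, because deleting VnfDGK also removes the cofactor's usual destination and may deepen nitrogen starvation. The mutant could form more hybrid than the parent, so we can't subtract it as background.

I'd conclude that this assay doesn't yet measure vanadium nitrogenase specifically. I'm fairly sure NifDK supplies the mutant's activity, and less sure which cofactor it carries. Let's delete nifDK in both backgrounds and repeat under identical conditions. Both gases should disappear in the triple mutant, and we should measure the vanadium enzyme against that baseline in a strain lacking nifDK and anfDGK.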